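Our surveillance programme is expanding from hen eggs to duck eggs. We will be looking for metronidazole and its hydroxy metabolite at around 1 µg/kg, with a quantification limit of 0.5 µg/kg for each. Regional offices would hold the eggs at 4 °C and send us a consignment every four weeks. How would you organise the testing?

Have the offices homogenise samples immediately, freeze single-use portions at −20 °C, and ship them frozen. In hen eggs, that preserves both compounds for a month, whereas refrigeration leaves roughly two fifths of the parent and a quarter of the metabolite. Similar losses would put both your targets below quantification, so chilled consignments would need a more sensitive method, calibrated below 0.25 µg/kg.

Duck eggs may behave differently. Assay replicate portions, ideally from dosed ducks, before and after storage, and divide stored by initial results to see what survives.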